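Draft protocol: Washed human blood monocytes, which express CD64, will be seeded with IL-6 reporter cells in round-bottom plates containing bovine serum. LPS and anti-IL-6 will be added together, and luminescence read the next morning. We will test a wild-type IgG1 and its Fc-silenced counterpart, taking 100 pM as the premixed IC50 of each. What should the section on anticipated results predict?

Comments: This design replaces a single dose of ligand with a living supply that touches the detecting cells. An inhibitor then has to deal with each molecule as it appears, where it is most concentrated, and probably needs a higher dose to do so. Tethering the inhibitor to the supply may only repay that cost.

The monocytes are the supply here, and CD64 offers a tether to the wild type alone. Predicting 100 pM for the silenced antibody and something much lower for the wild type could therefore overrate both.

In THP-1 co-cultures making IL-23, wild-type IgG1 remains close to its soluble IC50 and the silenced form is about tenfold weaker. That pattern is not established for monocytes or IL-6, so write it as a working expectation and test it.

1. Provisionally predict about 100 pM for wild type and 0.5 to 2 nM for the silenced antibody.
2. Establish both baselines by premixing with monocyte-conditioned medium, using the same readout.
3. In co-culture, run twelve threefold dilutions from 200 nM and calculate each shift from baseline.
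4. If a gap appears, block CD64. If anchoring is responsible, the wild-type IC50 should rise toward the silenced value.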